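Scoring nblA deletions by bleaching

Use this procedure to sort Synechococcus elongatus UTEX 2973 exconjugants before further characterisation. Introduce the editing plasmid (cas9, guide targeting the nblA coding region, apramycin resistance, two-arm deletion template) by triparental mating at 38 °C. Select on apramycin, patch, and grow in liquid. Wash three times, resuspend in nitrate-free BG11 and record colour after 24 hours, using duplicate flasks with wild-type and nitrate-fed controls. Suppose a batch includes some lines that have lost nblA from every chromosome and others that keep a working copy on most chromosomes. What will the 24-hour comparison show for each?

Let's start with what colour reports. The blue in these cells comes from phycobilisomes, and during nitrogen starvation NblA marks them for degradation, turning the culture yellow-green. We are therefore reading NblA function across the cell's several chromosome copies. If editing had failed altogether, every starved flask would bleach like wild type.

Could apramycin select a single-crossover integrant that we mistake for a deletion? Integration is possible, but recombination through one flanking arm leaves an intact nblA beside the deletion allele. That cell should still bleach. To stay green, it would have to lose function from essentially every copy, which simple integration does not achieve. A true null might also retain plasmid, but we would still have scored its nblA status correctly.

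Could something else keep a flask green? Carried-over nitrate could, as could cells too inactive to respond. Three washes should leave negligible nitrate, and this fast-growing strain should bleach visibly within a day under its normal growth conditions. The starved wild type checks the washing and timing, while the nitrate-fed flasks reveal sickly lines.

So we expect lines lacking nblA on every chromosome to stay blue-green at 24 hours, much closer in colour to the fed controls, although they will grow little. Lines keeping a working copy on most chromosomes will make enough NblA to turn yellow-green, and will probably be indistinguishable from starved wild type. The sort should work, and we take the green lines forward for PCR confirmation of the deletion and plasmid loss.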